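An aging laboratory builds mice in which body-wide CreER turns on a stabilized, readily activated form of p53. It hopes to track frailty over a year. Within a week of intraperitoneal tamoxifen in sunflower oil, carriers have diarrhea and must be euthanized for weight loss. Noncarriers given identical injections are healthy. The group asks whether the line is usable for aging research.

**Why might the line still be usable?** When p53 is primed, abdominal tamoxifen in oil can provoke severe gut injury in an otherwise viable animal.

**Why don't the healthy noncarriers exclude this?** Such damage takes the allele and the injection together, and noncarriers had only the injection.

**What should the group try?** It should run a small, approved pilot giving unchanged doses subcutaneously, with daily weights, gut histology and PCR for switching. Survival with equal recombination would implicate delivery. Support comes only from E3-dead MDM2, so rescue here remains to be tested.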